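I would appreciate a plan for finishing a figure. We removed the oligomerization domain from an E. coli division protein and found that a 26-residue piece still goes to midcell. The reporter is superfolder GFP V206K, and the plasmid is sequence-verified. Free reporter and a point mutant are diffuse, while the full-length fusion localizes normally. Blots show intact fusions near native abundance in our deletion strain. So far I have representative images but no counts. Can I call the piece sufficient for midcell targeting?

Yes, and counting is the main job left. Claims like yours become doubtful when the tag might pair the fragment and so replace the domain that was removed, as mCherry appears able to do in bacteria. Your reporter has lysine at position 206, which disrupts the GFP dimer interface. The piece is therefore already localizing on a monomeric tag at an appropriate concentration, and dimerizing variants or a zipper rescue are unnecessary.

Grow three independent cultures of each strain under your current conditions, and image them at the same growth stage with identical settings. Decide beforehand what counts as a midcell band. For about 100 cells per culture, divide the number with a band by the number that fluoresce. Plot each culture's value for the piece, the mutant, the free reporter and the full-length fusion, and show the blot alongside.

If the counts bear out your images, report that the piece is sufficient for midcell targeting. It could still associate with itself, and whether it supports division is a question for a separate assay.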